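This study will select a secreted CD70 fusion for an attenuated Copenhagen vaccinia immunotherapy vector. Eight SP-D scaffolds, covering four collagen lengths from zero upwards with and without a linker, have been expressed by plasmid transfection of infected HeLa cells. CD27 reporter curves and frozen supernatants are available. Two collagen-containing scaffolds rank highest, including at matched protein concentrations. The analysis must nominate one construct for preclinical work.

**Candidates.** The leading scaffold and the best collagen-free scaffold will be made into viruses concurrently. Screening rank will serve only for shortlisting, because genomic expression of collagen-containing fusions can be poor enough to reverse it. Superiority at matched concentration says nothing about that yield. Support for this risk is limited to one fusion partner, so neither outcome is assumed.

**Samples.** Sequence-confirmed, titred recombinants will infect HeLa cells in independent, paired runs with identical multiplicity and collection time.

**Primary endpoint.** Activity per volume will be the interpolated dilution factor reaching a prespecified signal below saturation. We will report the collagen-containing to collagen-free activity ratio for the infections and for screening supernatants assayed on the same plates. A shift from above one to below one will indicate reversal.

**Secondary endpoint.** Reducing immunoblots against a common epitope will estimate secretion. Weak bands will indicate limited yield, and normal bands with low activity will suggest impaired assembly or function.

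**Decision.** We will nominate the recombinant with reproducibly higher activity, whatever its screening rank, provided replication matches the empty vector.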